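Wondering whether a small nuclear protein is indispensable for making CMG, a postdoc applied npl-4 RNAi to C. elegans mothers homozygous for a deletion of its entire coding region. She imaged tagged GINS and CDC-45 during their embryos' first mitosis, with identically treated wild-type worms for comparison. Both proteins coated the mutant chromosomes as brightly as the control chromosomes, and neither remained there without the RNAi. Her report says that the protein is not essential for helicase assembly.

Her reading is sound. This assay becomes ambiguous when mitotic CMG disappears, because defective assembly and defective activation can both cause that loss. One must then examine GINS on the condensed chromosomes just after meiosis II.

Here CMG is retained, so it must have been assembled. The complete deletion in the mothers also rules out leftover maternal protein. She needs no earlier imaging for this claim and can quantify the mitotic signals across replicates as usual. She should keep the words "not essential", since a redundant contribution remains possible.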